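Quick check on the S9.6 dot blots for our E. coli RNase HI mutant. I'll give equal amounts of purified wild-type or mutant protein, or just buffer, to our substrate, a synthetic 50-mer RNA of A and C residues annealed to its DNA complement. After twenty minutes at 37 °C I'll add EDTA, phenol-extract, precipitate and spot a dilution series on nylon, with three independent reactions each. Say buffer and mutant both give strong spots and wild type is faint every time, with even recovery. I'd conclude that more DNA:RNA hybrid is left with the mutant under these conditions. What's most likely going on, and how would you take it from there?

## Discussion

Could S9.6 be seeing something other than hybrid? It can bind double-stranded RNA, which often confuses blots of cellular material. But this RNA contains only A and C. It cannot form an ordinary duplex with itself, and no other RNA is supplied. I can set that aside.

Could the antibody dislike this sequence? Its affinity does vary with sequence. However, the buffer spots are strong, and every reaction starts with the same substrate. So recognition is adequate.

Could bound protein hide the epitope or alter retention on nylon? An inactive mutant might well cling to the hybrid. Phenol extraction should remove it, though, and masking would weaken the mutant spot. EDTA stops the magnesium-dependent cleavage, so digestion during workup is unlikely too.

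Might the faint wild-type spot be a lost pellet? I doubt it, given even recovery and three independent reactions. Could the strands reanneal during workup? Intact strands could, but that would not rebuild RNA that had been cut into short pieces.

Does a strong spot mean the mutant is completely dead? No. A hybrid with a few nicks can still bind antibody, and one time point can miss slow cleavage. Equal protein mass also need not mean equal amounts of folded enzyme. But the proposed conclusion claims none of this. It says only that more hybrid remains under these conditions.

So what is most likely happening? Wild type is digesting the RNA strand, and the mutant preparation is doing so much less effectively. I am confident in that reading if the blots look as described. Go ahead as planned, quantify from the unsaturated part of the dilution series, and report the conclusion as worded. If you later want the size of the defect, a time course with labelled RNA on a denaturing gel is the natural next experiment.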